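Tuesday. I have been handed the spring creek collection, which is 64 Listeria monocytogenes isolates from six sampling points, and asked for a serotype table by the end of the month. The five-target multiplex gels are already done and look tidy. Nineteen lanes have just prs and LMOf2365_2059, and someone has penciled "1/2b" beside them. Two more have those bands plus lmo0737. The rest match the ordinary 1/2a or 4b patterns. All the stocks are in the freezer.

Before I ink in those nineteen, what do the gels establish? They show which markers are present, and markers can come and go while the antigens stay put. ST782 is 4b but lacks LMOf2365_1900, so it would look exactly like these lanes. So would a 1/2a strain that had lost lmo0737 and picked up LMOf2365_2059. Creek water is just where I might meet either. Even writing "1/2b, 3b or 7" would claim too much.

My instinct is to rerun them as singleplexes, but I would get the same correct bands. What I need is evidence that does not depend on these genes.

I will start by giving the table three columns, for profile, serotype and method. The nineteen stay provisional. I will check the two odd cultures for purity, and if they are pure I expect 1/2a. With LMOf2365_1900 as well, I would have suspected the 4b variant IVb-v1.

Then I will send all twenty-one for sequencing and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). I must not copy the pipeline's PCR-serogroup field, which repeats the gel's logic. Lineage II would point to 1/2a. Lineage I settles less, since it holds both true 1/2b and ST782, so I need the clone too.

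If sequencing falls through, I will request complete antiserum panels, with O to catch 4b and H to catch 1/2a. Failing that, seven-locus MLST will serve as a screen, and anything unverified goes in as "PCR profile IIb, serotype unconfirmed."

Where results disagree, the core genome or serology wins. I will look at the genes flanking each missing marker to make sure it is not an assembly gap.

I cannot predict how many will change, because frequencies in nature are unknown. If all nineteen get checked, the number reassigned divided by nineteen will be our own error rate.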